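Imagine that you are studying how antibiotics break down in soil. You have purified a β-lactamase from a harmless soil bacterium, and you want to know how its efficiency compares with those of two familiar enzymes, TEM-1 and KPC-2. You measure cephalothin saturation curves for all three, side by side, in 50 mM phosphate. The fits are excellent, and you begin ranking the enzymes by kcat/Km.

Each of those curves comes from an enzyme meeting micromolar substrate amid a vast excess of buffer ions. If those ions occupy the active site, you need more substrate to reach half speed. The curve stays hyperbolic, but its Km becomes Km × (1 + [buffer]/Ki).

Now, does a shared buffer make the comparison fair? It does not. TEM-1 hardly notices phosphate. KPC-2 is competitively inhibited, with a Ki of roughly 7 mM, so your assay makes it look several times less efficient, and would inflate its inhibitor IC50 values too. For the soil enzyme we simply don't know, and the polarity of residue 237 won't tell us.

Begin again with 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Then test each enzyme, because some, such as CTX-M-14, are inhibited by HEPES too. Vary each buffer from 10 to 100 mM, keeping pH constant and balancing ionic strength with NaCl. A growing Km with unchanged kcat reveals competition. Rank your enzymes only at a buffer concentration well below every Ki.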